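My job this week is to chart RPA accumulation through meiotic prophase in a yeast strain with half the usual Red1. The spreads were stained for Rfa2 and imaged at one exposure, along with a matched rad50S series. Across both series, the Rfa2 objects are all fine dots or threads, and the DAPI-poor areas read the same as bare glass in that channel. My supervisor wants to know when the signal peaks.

Normally I'd total Rfa2 per nucleus, whose weakness is that it also counts any bulky RPA clumps off the chromatin. Those don't reflect resection, and reduced Red1 makes me think of them. But my DAPI-poor areas are blank throughout, even in rad50S, and I have only dots and threads. That problem is absent, so extra masking would gain me nothing.

I'll outline each nucleus, sum its intensity, and subtract area times background per pixel. Plotting the median against time will show my supervisor when RPA peaks.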